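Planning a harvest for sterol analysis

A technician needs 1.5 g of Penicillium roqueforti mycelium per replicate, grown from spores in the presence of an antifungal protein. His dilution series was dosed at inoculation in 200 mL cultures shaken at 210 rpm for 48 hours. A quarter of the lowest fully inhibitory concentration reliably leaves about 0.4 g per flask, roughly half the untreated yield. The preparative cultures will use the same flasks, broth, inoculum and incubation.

The ordinary calculation is sufficient: 1.5 g divided by 0.4 g, rounded up, gives four treated flasks per replicate. Choosing a fraction of the inhibitory concentration becomes risky when that value comes from static microplates, since shaken cultures dosed at inoculation may fail at a small fraction of it. This technician obtained both his dose and his yield in the shaken flasks he will use, so no change of format intervenes. He should proceed at the chosen concentration, grow untreated controls alongside, and weigh the harvests as usual.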